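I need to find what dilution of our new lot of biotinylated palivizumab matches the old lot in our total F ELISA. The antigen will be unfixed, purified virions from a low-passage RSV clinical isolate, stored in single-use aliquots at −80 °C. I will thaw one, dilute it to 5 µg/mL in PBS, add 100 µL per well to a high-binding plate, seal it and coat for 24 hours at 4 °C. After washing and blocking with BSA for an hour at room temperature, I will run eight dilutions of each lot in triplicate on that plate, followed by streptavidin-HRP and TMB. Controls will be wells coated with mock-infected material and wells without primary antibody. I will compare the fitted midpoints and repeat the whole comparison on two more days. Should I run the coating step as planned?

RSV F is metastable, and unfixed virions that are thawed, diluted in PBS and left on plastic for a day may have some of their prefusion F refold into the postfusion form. Whether that matters depends on what my antibody needs to see. Palivizumab binds antigenic site II, which is present in both forms, so refolded F remains a target. Both lots are the same antibody, so any slight preference for one form should be shared. Nothing in the readout requires the virus to stay infectious, either.

The two lots will also sit on one plate, coated from one aliquot. Whatever a day in the refrigerator does to this isolate, they will meet the same antigen, and differences in coating from day to day should largely cancel in the ratio of their midpoints. The mock-coated wells and those without primary antibody will show background from host material or streptavidin-HRP.

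The lots may carry different amounts of biotin, so when I fit the curves I will check that their slopes and upper plateaus are similar before treating the midpoint ratio as a single dilution factor. The three runs will show how reproducible that factor is. I will coat with 100 µL per well at 5 µg/mL for 24 hours at 4 °C, as planned.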